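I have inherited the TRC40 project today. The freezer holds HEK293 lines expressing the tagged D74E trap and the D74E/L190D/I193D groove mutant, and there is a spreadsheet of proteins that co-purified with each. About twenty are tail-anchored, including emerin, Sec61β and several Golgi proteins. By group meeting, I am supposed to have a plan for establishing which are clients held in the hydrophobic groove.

My first impulse is to cross out everything that comes down with the groove mutant. But that assumes its groove is dead. Two aspartates make a negative patch, and some segments may still sit there. Golgins with a central transmembrane histidine can stay bound or become enriched, so I could be crossing out clients.

I will therefore start with the twenty transmembrane segments and mark every central histidine as a predicted survivor. Lysine and arginine get only a question mark, as that extension is untested. Separately, I will average the Kyte–Doolittle values. A score near or above Sec61β's 2.05 favors trapping, though imperfectly.

Should Sec61β survive because it can manage without TRC40? No, having another route says little about how it binds, and its trapping needs the groove.

The freezer is missing the decisive construct, D74E/L190K/I193K. I will make it and run it beside empty vector, wild type and both existing baits, immunoprecipitating from ultracentrifuged cytosol with no detergent or crosslinker. For each protein, I will calculate client over bait, divide by the same ratio for D74E, and look for rises as well as falls. I need blots too, because a real loss can look like a marginal twofold change by mass spectrometry.

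If the aspartates remove a protein, I will call it an ordinary groove binder. If only the lysines remove it, I will suspect charge-sensitive groove binding. If neither does, I will consider another mode, perhaps chaperoning.

Next comes immunofluorescence. Trapped clients should turn diffuse, and digitonin should wash out that pool if it is cytosolic. Dependence needs its own experiment, so I will deplete TRC40 and WRB together and measure client levels. Trapping without a drop suggests backup routes, while a drop without trapping could be indirect or reflect scarce precursor.

The charge idea rests on a few related golgins with overexpressed bait, so I will mutate the histidine before claiming a cause. Co-purification alone will not prove a targeting intermediate.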